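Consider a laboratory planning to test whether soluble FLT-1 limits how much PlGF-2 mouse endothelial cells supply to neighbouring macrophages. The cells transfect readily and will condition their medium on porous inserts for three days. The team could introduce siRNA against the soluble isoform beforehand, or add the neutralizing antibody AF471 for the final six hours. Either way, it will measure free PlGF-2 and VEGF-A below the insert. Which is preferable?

One design reduces the supply of a trap, whereas the other must open traps that are already occupied. Opening can succeed for one captive and fail for another, and a failure gives the same reading as an empty trap.

By day three, much of the PlGF-2 could be in complexes. AF471 leaves this ligand on immobilized FLT-1 under conditions in which it releases mouse VEGF-A. The cause is unknown, and its behaviour in medium needs checking. A VEGF-A increase could nevertheless persuade the team that blockade had worked and that the decoy places no limit on PlGF-2.

Choose the siRNA, directed at the soluble isoform's unique region, and confirm that the secreted protein is depleted. This needs no displacement and also spares the membrane receptor. The antibody route carries an extra obligation, since release of one ligand does not establish release of another, even from an overlapping site. Anyone taking it should first bind PlGF-2 to plated FLT-1, then compare retention after six hours with antibody or isotype at the culture dose, keeping ligand constant. Unless retention falls, unchanged PlGF-2 below the insert must be recorded as inconclusive.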